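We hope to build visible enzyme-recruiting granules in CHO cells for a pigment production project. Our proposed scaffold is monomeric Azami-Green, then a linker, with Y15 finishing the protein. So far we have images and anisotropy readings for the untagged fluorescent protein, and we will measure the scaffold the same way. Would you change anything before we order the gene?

Put Y15 first and switch to tetrameric Azami-Green. Left at the C-terminal tip, Y15 may barely assemble, so if it must go behind the cargo, follow it with HA. The tetramer matters because visible granules appear to rely on cargo subunits linking the assemblies together. Your monomer could show lowered anisotropy yet remain diffuse. Once the scaffold gives both puncta and reduced anisotropy, co-express your enzymes as tagged monomeric clients. The positional advice is only lightly tested, so check the leading, HA-tailed and tail-free arrangements in equally bright CHO cells.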